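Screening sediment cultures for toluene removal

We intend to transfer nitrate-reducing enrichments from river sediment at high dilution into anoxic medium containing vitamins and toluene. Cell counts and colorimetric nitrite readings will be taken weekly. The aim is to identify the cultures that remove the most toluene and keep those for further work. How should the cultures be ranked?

Rank the cultures by toluene loss measured with gas chromatography, and give each a toluene-free control. One benzene enrichment, heavily diluted in vitamin medium, grows and forms about 0.5 mM nitrite before consuming its hydrocarbon. The same behavior is unproven for toluene cultures, so use these steps as a starting check.

1. Inoculate a few bottles without toluene from each enrichment, keeping the medium identical. These show what the community does without the intended substrate.
2. Include sterile bottles with toluene, because leakage and sorption also lower its concentration.
3. Measure toluene, nitrate and nitrite together, starting at inoculation, so that each nitrite change can be compared with actual removal.
4. Treat similar nitrite increases in fed and unfed bottles as background. Ranking on these could favor cultures that degrade nothing.
5. Convert nitrite only where toluene is shown to be the sole significant donor and reduction stops at nitrite. Otherwise, the ratio is unreliable.
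6. Keep the cultures with the greatest toluene loss beyond that of the sterile bottles.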